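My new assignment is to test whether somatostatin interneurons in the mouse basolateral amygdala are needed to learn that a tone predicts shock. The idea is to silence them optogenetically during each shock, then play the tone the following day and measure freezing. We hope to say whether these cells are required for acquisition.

Weak tone freezing wouldn't settle this. In mouse hippocampus, silencing somatostatin cells during shocks leaves fear that surfaces upon renewed silencing. Even there labs disagree, so for the amygdala I have only a reason to check. I need fluorophore-only mice and opsin mice shocked without light, because a reversible rise absent from both would reveal a stored association. Before claiming impaired acquisition, I'll run 5 minutes off, 3 on and 2 off, without tones, in both the conditioning box and an unfamiliar one. Half of each group will start in each box.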